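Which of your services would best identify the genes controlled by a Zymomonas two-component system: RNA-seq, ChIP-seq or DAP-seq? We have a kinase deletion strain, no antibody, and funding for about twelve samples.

RNA-seq is the best fit, since it needs no antibody and shows which genes change expression. I don't run samples myself, but most sequencing facilities can handle this design.

1. Delete the regulator in your kinase strain, unmarked and in frame. Use wild type and this double deletion, with and without the inducing condition, in biological triplicate. If the signal is unknown, also make a regulator deletion and run all four strains in triplicate.
2. Harvest at matched mid-log density into RNA stabiliser, keeping oxygen exposure consistent, and treat the RNA with DNase.
3. Request stranded libraries and about 10 million reads each. Confirm that the provider's rRNA depletion works on Zymomonas.
4. Use DESeq2 to compare the double with wild type, then check the best hits by RT-qPCR with both genes restored.

Deleting a kinase does not always switch its regulator off, because other phosphate donors can activate it. A lone kinase may likewise phosphorylate other regulators, so changes confined to single mutants may be side effects. If you can only use your existing strain, report the hits as effects of kinase loss. If you have a likely target, check it by qPCR before spending the budget.

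DAP-seq is the best follow-up for separating direct from indirect targets. It needs purified, tagged regulator, often activated with acetyl phosphate. ChIP-seq is better if you need evidence of binding inside cells, and a functional FLAG-tagged regulator would let you use a commercial antibody.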